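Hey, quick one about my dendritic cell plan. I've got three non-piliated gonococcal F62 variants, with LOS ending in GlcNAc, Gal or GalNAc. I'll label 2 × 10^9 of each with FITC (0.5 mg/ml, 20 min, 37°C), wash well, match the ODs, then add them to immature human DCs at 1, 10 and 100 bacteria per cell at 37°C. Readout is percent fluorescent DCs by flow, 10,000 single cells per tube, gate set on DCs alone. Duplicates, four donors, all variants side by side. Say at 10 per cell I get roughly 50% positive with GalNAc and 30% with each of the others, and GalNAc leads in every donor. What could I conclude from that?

You could conclude that the GalNAc variant associates with immature DCs better than the other two. At 37°C that covers both attached and ingested bacteria.

Since you're matching OD, I did wonder whether the GalNAc bacteria could simply be brighter. But FITC labels amino groups, mostly on proteins, and these are variants of one strain differing in terminal sugars that have no free amine. Labelled identically, they should come out much alike. Percent positive is also fairly insensitive to small brightness differences when the bacteria are this heavily labelled. On a rough Poisson estimate, going from 30% to 50% means going from 0.36 to 0.69 detectable bacteria per cell, nearly double. Nothing here suggests a labelling bias big enough to mimic that.

Running the variants side by side and getting the same leader in all four donors makes donor variation an unlikely explanation too. Expect low percentages at 1 per cell and perhaps a narrower gap at 100 as the readout saturates. I'd plot the paired donor values, averaging the duplicates.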